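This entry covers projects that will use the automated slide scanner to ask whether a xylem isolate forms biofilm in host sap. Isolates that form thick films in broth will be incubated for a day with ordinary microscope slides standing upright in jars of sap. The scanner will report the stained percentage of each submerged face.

Compare bare slides with carboxymethyl cellulose–dopamine-coated slides before recording any negative.

1. Incubate both in the same inoculated sap, because bare glass can leave a capable biofilm former looking sparse.
2. Stain and scan cell-free blanks of both, and subtract them, because the scanner would count any dye the coating holds.
3. Judge each isolate separately, because the roughly sixfold coverage gain is established only for one *Ralstonia* strain in tomato sap.
4. Use coated slides if corrected coverage increases. Otherwise, look into nutrients, time and flow, since coating is not always sufficient.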